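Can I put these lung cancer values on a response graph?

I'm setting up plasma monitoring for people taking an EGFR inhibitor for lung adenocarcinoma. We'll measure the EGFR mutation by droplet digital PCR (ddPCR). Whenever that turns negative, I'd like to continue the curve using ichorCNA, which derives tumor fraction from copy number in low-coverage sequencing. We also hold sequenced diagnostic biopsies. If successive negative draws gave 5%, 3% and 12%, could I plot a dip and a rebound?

The lowest level that ichorCNA can measure differs between datasets. In some, scores settle near 5% as burden falls, even at 6× coverage with low-purity settings. In many others they sink below 3% or reach zero despite tumor DNA being present. In lung cancer, ddPCR-negative plasma can score 3–5%, so your dip might be nothing more than background.

Find out by running a few healthy plasmas not used in your reference panel beside patient samples with small positive EGFR fractions. Include the patients because healthy controls can make the floor look too low. Graph ichorCNA against ddPCR and examine allele fractions under about 5% on their own. If the points form a shelf, shade that band as unquantifiable on your response graphs. If they continue downward, apply no 5% threshold. Either way, don't label zero as tumor-free.

The 12% draw deserves follow-up if it is well above that band. Scores over 5% despite negative ddPCR occur in RAS/BRAF-mutant colorectal cancer with liver metastases, though the rate of true misses in lung cancer isn't established. Repeat ddPCR with more DNA if input was scant, then search the plasma for the biopsy's copy number pattern or a second mutation. Plot the point as tumor DNA if it matches, and mark it unresolved if it doesn't.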